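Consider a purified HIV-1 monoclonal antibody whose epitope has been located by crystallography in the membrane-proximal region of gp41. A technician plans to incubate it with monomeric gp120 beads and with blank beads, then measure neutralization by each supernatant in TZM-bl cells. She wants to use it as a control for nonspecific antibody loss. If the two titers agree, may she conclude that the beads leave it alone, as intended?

Start with what sets the titer. For one antibody tested against one virus, ID50, expressed as a reciprocal dilution, is proportional to the starting antibody concentration. It follows that:

Fraction remaining = ID50 after gp120 beads / ID50 after blank beads.

A ratio near 1 therefore means that little antibody was removed.

Going from that ratio to an unknown target requires a further assumption, that activity against a site on gp120 will always be depleted. This fails for some broad plasmas that depend on the N332 supersite. Because laboratories disagree on its extent, people mapping plasma should check their samples with single and double glycan knockouts in over three virus backgrounds.

Here, no target has to be inferred. The tube holds one antibody with a structurally established epitope in gp41, which the beads do not carry. The predicted ratio is 1, and N332 testing has no question to answer.

She should titrate both supernatants in replicate, calculate the ratio, and accept the control if it equals 1 within normal assay variation.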